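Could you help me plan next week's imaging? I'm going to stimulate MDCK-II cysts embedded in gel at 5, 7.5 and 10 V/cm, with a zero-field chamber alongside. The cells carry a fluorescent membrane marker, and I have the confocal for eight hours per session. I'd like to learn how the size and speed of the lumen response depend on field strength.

You can measure this directly in your normal medium. A migration inhibitor becomes relevant when MDCK-II cells form domes within a monolayer, where the lumens deflate as the sheet travels and inflate where PI3K inhibition halts it. Yours are cysts in gel, which swell within hours at 5–10 V/cm with no such treatment.

Here is how I would use each session:

1. Record one hour with the current off to establish each cyst's baseline.
2. Stimulate for four hours at the chosen strength, then record three hours of recovery.
3. Throughout, collect 1 µm slices through the whole lumen every ten minutes. Image the zero-field chamber on the same schedule.
4. Segment each lumen and express its volume relative to its baseline mean.
5. Take the relative volume at the end of stimulation as the size of the response, and the early slope as its speed.

Repeat with independent cultures, then plot both quantities against field strength, with the unstimulated cysts as your zero point.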